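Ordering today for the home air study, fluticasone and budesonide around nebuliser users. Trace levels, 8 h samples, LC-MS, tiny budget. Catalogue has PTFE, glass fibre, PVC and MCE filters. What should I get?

Get PTFE. It has a low LC-MS background, tolerates methanol and acetonitrile, and generally releases steroids well. I'd order:

1. PTFE filters, 25 or 37 mm to fit holders you can borrow, with 1 to 2 µm pores. These collect fine aerosol efficiently without straining the pump at 2 L/min, which gives 960 L in eight hours. Buy one lot, with about 30% extra for blanks and recovery tests.
2. Matching support pads and cassettes, if you have none. Loading your own is cheaper than buying them preloaded.
3. Deuterated internal standards, if the lab lacks them, since household dust can suppress the signal. Check whether participants use fluticasone propionate or furoate, as they need different standards.

If PTFE is too expensive, binder-free glass fibre is a good second choice, with low flow resistance, though it sheds fibres and extracts need centrifuging. Skip MCE, which dissolves or swells in common extraction solvents, and PVC, which offers no advantage here.

Before visiting homes, spike three filters at a low level and three higher, draw air through for eight hours, and extract in a few millilitres of methanol. Aim for consistent recovery above 75%, and concentrate the extract if you need more sensitivity. With real samples, rinse the cassette's inner walls into the extract too, because some aerosol lands there.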